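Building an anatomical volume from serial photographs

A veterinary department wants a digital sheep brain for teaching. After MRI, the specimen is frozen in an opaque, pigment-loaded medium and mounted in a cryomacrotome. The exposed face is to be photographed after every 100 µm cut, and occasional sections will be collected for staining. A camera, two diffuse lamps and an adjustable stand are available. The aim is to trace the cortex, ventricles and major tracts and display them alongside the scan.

The choice of camera position depends on whether the embedding material reveals what lies beneath the cut. Translucent paraffin does, which is why wax blocks are photographed by polarized surface reflection, with the lamp a few degrees off Brewster's angle to recover tissue contrast. This brain is frozen in an opaque medium that hides the uncut tissue it covers. Ordinary face-on photography is therefore appropriate, and it avoids foreshortening.

Mount the camera perpendicular to the face and place the lamps symmetrically so that their reflections miss the lens. Fix focus, exposure and white balance. Photograph a grid in the cutting plane for scale and a uniform card for shading correction. Clear frost and debris before each exposure, and record the cut number of every collected section.

Correct any shift in the carriage's stopping position, then stack the frames at 100 µm spacing. Inspect orthogonal views for jumps or missing frames. Trace the structures, confirm their boundaries against the stains, and register the MRI to the finished volume.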